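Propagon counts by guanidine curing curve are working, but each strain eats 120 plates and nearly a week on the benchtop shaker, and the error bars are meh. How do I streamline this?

Switch to the single-colony propagon assay. Guanidine stops propagons multiplying, so the number of prion-positive cells in a colony approximates the number of propagons in its founder. Assuming you're scoring [PSI+] with ade1-14:

1. Micromanipulate 20 to 30 unbudded log-phase cells per strain onto YPD with 3 mM guanidine, drawing from three independent cultures.
2. Grow for about 48 hours in a 30°C incubator.
3. Cut out each whole colony on its agar plug, resuspend it, and plate everything on one adenine dropout plate. Plate a known fraction if counts are high.
4. Count Ade+ colonies after five to seven days, or longer for weak variants. Check that a sample is guanidine-curable, since suppressors also grow.
5. Compare medians, because cells really do vary widely.

That takes about 30 plates and little handling, though you still wait for colonies. Run one strain you've already measured, as absolute counts can differ between methods.

If you need curves, move to a 30°C shaker first. A cool, drifting bench changes growth, which could explain both the long runs and the scatter. At about 22°C, 3 mM guanidine can itself inhibit growth, at least on plates, so check doubling times with and without it if you stay on the bench. Keep cultures in log phase, fit against measured generations, and use about six time points concentrated where the [PSI+] fraction falls, with 200 to 300 colonies each.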